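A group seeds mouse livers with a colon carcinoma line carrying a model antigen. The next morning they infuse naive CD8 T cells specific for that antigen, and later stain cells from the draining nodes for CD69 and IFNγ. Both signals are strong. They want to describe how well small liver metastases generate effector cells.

These signals have different requirements: CD69 needs antigen, whereas IFNγ also needs activated presenting cells. Dying injected cells probably supply that activation briefly. It follows that later transfers could retain CD69 yet lose IFNγ. Small, established melanoma lung nodules behave this way, without nodal invasion or progressive growth.

Therefore, make day 1 the positive control and transfer again after a week, verifying tumor-free nodes by PCR. Read CD69 at 24 hours and IFNγ at five days. CD69 without IFNγ suggests incomplete differentiation. Laboratories report mixed results, so test this in liver.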